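When two activities rely on one part, breaking it to stop the first also stops the second, and the first gets all the credit.

Virologists meet this with Rev, a protein that carries RNA out of the nucleus. A mutation used to stop Rev molecules from joining together also disturbs their nuclear localisation. Export then fails even for RNAs that need little joining, making self-association seem more essential than it is.

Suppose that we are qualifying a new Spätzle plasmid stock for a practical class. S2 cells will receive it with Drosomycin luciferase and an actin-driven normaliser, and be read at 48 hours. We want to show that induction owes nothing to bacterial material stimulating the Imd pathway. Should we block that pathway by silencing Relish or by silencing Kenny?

Either test assumes that its target has only one job. If the target also serves the legitimate response, that response will vanish and be blamed on the impurity. Like the Rev mutation, Relish knockdown can do double damage, leading us to discard good plasmid as contaminated.

In S2 cells, Spätzle-induced Drosomycin reporter activity can require Relish as well as Dorsal, although upstream Imd components are dispensable. Choose Kenny. Laboratories differ on the Relish requirement, so check our cells as follows.

1. Set up induced and uninduced GFP dsRNA wells.
2. Silence MyD88, which should block induction, and Kenny, which should spare it. Test Relish alongside, for calibration only.
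3. Confirm that Kenny dsRNA suppresses an Attacin A reporter after four hours with heat-killed E. coli.
4. Investigate unintended Imd stimulation if Kenny knockdown also lowers the Spätzle response.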